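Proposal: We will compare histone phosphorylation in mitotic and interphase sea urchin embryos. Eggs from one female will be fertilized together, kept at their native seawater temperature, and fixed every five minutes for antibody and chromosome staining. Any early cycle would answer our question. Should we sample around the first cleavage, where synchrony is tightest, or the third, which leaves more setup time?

Review: Variation between mothers is the obvious objection, but a single female removes it from this comparison.

Taking the first synchronous cycle can be risky when synchrony comes from an imposed stress and phase is inferred from division times. In cold-shocked Dictyostelium, the first cycle is probably distorted and transcripts peak ahead of division, so mitosis and S-phase genes are better defined at 5–7 hours, before the second division, against 3 hours.

Your embryos have no such treatment to recover from. Fertilization is their normal starting signal, and chromosome staining shows each embryo's stage at the moment its phosphorylation is fixed. Waiting would only loosen the synchrony, so sample around the first cleavage.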